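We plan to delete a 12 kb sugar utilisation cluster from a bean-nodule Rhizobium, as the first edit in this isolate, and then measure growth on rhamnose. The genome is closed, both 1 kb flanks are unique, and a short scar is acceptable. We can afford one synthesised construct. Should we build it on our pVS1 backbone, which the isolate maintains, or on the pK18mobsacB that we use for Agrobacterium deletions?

Recombination at the wrong site is the usual fear, but your unique flanks make that unlikely. I would think harder about staking your only construct on an event that nobody has seen in this host. DNA that cannot replicate must integrate before it disappears, and if it doesn't, every later selection has nothing to work on.

With pK18mobsacB, you could spend the budget, recover nothing, and wrongly suspect that the cluster is essential. Such donors can work in one Agrobacterium strain and give no crossovers in another, for unknown reasons, and neither extra screening nor harsher counterselection rescues them. For your Rhizobium this is only a suspicion, which junction PCR would test, but that test would use up your one construct.

I would choose pVS1, although the supporting evidence comes from a single Agrobacterium strain. First check that your isolate is spectinomycin-sensitive, grows on the sucrose medium, and is inhibited there by sacB. Put spectinomycin resistance and sfGFP between the arms, together flanked by directly repeated FRT sites, with sacB and eforRed on the backbone. Grow about eight transformants separately overnight without antibiotics, then plate on minimal medium with spectinomycin and 10% sucrose. Pick green colonies lacking red, confirm replacement with primers outside both arms, and excise the cassette with Flp.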